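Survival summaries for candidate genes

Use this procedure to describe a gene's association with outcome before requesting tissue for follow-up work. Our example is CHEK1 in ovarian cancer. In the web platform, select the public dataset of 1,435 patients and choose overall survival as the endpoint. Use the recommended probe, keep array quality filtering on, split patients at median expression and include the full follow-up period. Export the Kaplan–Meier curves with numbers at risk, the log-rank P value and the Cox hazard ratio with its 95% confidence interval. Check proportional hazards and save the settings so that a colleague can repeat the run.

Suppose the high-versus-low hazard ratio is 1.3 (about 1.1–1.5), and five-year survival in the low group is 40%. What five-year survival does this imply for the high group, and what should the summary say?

Under proportional hazards, survival in the high group equals survival in the low group raised to the power of the hazard ratio. The procedure already checks that assumption, leaving the question of what the two groups represent.

A CHEK1 transcript is made mainly in a cell that is replicating its DNA or preparing to divide. At surgery, that cell loses its blood supply and waits to be frozen, while transcription changes and some messages decay. The array records what remains. To create the association, however, these delays would have to reorder many tumours around the median and also track later survival. Handling variation is more likely to blur the groups and weaken the difference. The transcript's link to cycling cells does survive collection, so it may report proliferation without itself driving outcome.

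The median is also an arbitrary boundary, and nearly identical tumours can fall on opposite sides. This would seriously mislead if many thresholds were tried and the best one reported. Here the threshold is fixed beforehand and gives large, balanced groups, so it does not inflate the false-positive rate. Another split could give a different estimate, but dichotomizing generally loses information and does not invalidate this comparison.

The implied five-year survival is therefore 0.40^1.3, or about 30%, ten percentage points below the low group. The hazard ratio limits correspond to roughly 25–36%, treating the 40% as fixed. The summary should say that above-median CHEK1 expression is associated with modestly worse overall survival in this dataset (hazard ratio 1.3, 95% confidence interval about 1.1–1.5), with model-implied five-year survival of about 30% versus 40%. It should give the probe, the number actually analysed after filtering and the log-rank P value. This unadjusted association supports tissue follow-up, although it does not establish causation or independent prognostic value.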